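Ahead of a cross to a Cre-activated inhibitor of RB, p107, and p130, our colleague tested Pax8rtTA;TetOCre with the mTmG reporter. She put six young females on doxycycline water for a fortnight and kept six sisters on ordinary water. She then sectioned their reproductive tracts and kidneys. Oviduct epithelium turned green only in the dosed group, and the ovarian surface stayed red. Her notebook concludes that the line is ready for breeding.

Hold the cross until she has examined thymus from undosed animals. Her survey follows Pax8 expression, but it must also cover organs that the inhibitor could damage. This driver recombines in thymic epithelium without doxycycline despite a clean oviduct, and blocking all three RB proteins there can enlarge the thymus enough to kill. She should co-stain sections from both groups for keratin and report the green share of epithelial cells. Any labeling warrants a small trial of the actual genotype, dosed and undosed, with breathing checks and thymus weights and histology compared against Cre-negative siblings.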